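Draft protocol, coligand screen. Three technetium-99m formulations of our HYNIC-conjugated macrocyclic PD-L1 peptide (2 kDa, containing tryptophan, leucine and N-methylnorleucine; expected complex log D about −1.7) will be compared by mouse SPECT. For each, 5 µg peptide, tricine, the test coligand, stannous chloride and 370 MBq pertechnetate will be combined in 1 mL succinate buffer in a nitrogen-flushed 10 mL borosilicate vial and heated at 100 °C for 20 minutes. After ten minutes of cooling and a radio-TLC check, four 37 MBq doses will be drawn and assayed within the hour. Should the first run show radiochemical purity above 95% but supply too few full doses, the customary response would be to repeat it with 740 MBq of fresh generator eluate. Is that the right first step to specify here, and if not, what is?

Let's first see whether we could be short of activity at all. Heating, cooling and drawing take about 90 minutes, so with a six-hour half-life we still have roughly 310 MBq. Four doses need 148 MBq, or about half the liquid. Decay, a TLC spot and ordinary dead volume won't use up that margin, and a properly sealed vial should lose little on heating. If we can't draw four doses, about half our technetium is somewhere we didn't intend.

Could old eluate or oxidised tin be responsible? Those would leave free pertechnetate, which the purity result argues against, and suspended colloid should also show with a suitable TLC system. But TLC describes only the liquid we sampled. Anything stuck to the vial never reaches the strip, so excellent purity can coexist with poor recovery.

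Would this peptide stick? A log D of −1.7 sounds reassuring, but it describes partitioning of the whole complex. Tryptophan, leucine and N-methylnorleucine can still present a hydrophobic face, and we are heating just 2.5 nmol in bare glass without surfactant or carrier. Adsorption to the vial, or afterwards to the syringes, is therefore our leading suspect, though we haven't shown it.

Now consider what 740 MBq would do. With the same peptide mass, we would probably lose a similar fraction. We might get four doses, but we would handle twice the activity and halve the peptide injected per MBq. That can alter PD-L1 tracer distribution, and if only some formulations needed the increase, it would confound our coligand comparison. Finding the missing activity, by contrast, takes minutes in the dose calibrator.

I'm confident, then, that doubling is the wrong first step. We should specify an activity balance on the first run, assaying the withdrawn liquid, the drained vial and the emptied syringes, with decay correction. If that confirms surface retention, we repeat at 370 MBq with a little polysorbate 80, typically 0.01 to 0.1%, used identically in all three formulations.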